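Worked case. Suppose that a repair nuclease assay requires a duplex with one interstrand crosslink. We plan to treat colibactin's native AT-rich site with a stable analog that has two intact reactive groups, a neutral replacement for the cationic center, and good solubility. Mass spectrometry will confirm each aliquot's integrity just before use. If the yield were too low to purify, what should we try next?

Decay in storage would be the usual suspect, but the aliquot check covers that.

More telling is that the target was chosen for one molecule and the reaction uses another, missing a recognition element. Such an element may anchor binding at one sequence and obstruct it at others, so losing it can exchange good and bad substrates.

Colibactin's center probably attracts it to AT-rich grooves and keeps it off guanine-containing ones. Poor yield could thus lead us to discard a usable reagent.

Vary the DNA next. A neutral analog can reverse colibactin's preference and favour GC centers, though the evidence comes from a single compound. Compare matched single-site duplexes with neither, either or both central pairs changed to GC. Measure crosslinked fractions on denaturing gels below saturation. Purify the best product, and locate its crosslink by heat depurination, piperidine cleavage and fragment analysis. If its sequence differs, describe it as a model lesion, without assuming that it represents repair at colibactin's native site.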